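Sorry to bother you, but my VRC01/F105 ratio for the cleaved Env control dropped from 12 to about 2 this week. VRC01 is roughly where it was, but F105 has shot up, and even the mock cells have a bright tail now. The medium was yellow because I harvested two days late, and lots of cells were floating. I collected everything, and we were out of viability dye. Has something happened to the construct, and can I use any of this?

Your construct is very probably fine, and dying cells are the likely explanation. They bind antibodies nonspecifically, which is why your mock has a bright tail despite having no Env. Leaky cells also let antibody reach the uncleaved, immature Env inside, which F105 binds well. Because F105 normally starts low, that extra signal collapses the ratio while making little difference to VRC01.

I wouldn't report this week's ratios or use them to rank constructs, since cell death will differ between wells and mock subtraction can't correct for intracellular Env. You can still reanalyse the files with a tight gate on intact single cells, excluding the population with low forward scatter and higher side scatter. If the mock tail disappears and the ratio moves back towards 12, that supports the explanation. Scatter misses some dead cells, though, so a partial recovery wouldn't count against it. At most, keep the VRC01 data as rough evidence of expression.

Repeat with the same DNA and your usual harvest time, changing the medium if it starts to yellow. Assuming the cells are adherent, discard the floaters, rinse gently and lift with EDTA. Aim for over 90% viability by trypan blue, and keep everything cold during staining. If your usual dye hasn't arrived, borrow DAPI (about 0.1 to 1 µg/mL) or propidium iodide (about 1 µg/mL), whichever suits your channels, and add it just before running. Both need unfixed cells, so use an amine-reactive dye before fixation if you have to fix. A well containing half heat-killed cells makes the gate easy to set.

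Include mock cells with each antibody and a secondary-only well. If healthy mock cells still have a tail with F105, spin the antibody to remove aggregates or try a fresh aliquot, doing the same for the secondary if that well is also bright. Only if the mock is clean and the ratio stays low would I sequence the plasmid and check cleavage by western blot.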